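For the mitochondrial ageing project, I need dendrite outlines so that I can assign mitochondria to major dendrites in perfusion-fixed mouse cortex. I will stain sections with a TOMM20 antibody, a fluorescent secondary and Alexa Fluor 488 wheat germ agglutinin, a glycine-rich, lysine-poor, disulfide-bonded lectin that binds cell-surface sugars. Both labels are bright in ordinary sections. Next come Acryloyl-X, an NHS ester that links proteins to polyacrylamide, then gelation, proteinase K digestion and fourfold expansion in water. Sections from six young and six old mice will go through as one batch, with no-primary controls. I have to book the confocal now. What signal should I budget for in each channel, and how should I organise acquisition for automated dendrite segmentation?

What your confocal records is dye still attached to the gel after digestion and washing, which can be very different from dye bound to the original section. Each label needs a free amine to accept Acryloyl-X, and its dye must remain connected to that anchor after proteinase K has cut.

Dilution affects both channels, since fourfold expansion spreads the dye through 64 times the volume. That costs exposure time but leaves the pattern intact. Polymerisation can destroy dyes, but I know Alexa Fluor 488 to survive well, so that is an unlikely cause of failure. A secondary antibody has many lysines and usually retains useful signal, so TOMM20 should be dim but workable, provided its dye is not a vulnerable cyanine such as Alexa Fluor 647.

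The lectin is more worrying. It starts with few lysines, and the dye is normally attached through those same amines, leaving fewer for anchoring. Its disulfides might protect it from digestion, but an intact protein without an anchor can still wash out. Binding to sugars is unlikely to save it once the glycoproteins carrying them are digested. I therefore think a faint or blank outline channel is more likely than not, although I cannot establish that from composition alone, and labs report mixed results on how well this lectin is retained. Your no-primary controls would not prevent this, and a single batch would expose all twelve animals to it.

Longer exposures cannot recover lost dye. Even retained lectin would mark glia, axons and vessels as well, making dendrites hard to separate automatically.

I would budget for TOMM20 at roughly one percent of its original dye concentration and count on nothing from the lectin. Replace it with a MAP2 antibody and an Alexa Fluor 488 secondary before anchoring, which should give similarly dim but filled shafts of major dendrites. Take one spare section through expansion and segmentation in a short early booking before committing the cohort. Then use its exposure times to size the main booking, collecting two-channel stacks with a water-immersion objective, fixed settings and alternating ages, and segmenting on MAP2 alone.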